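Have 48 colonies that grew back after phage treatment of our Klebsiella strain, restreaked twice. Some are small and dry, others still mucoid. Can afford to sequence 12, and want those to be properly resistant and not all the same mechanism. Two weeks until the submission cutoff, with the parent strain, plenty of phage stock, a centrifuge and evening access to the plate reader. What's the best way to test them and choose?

Confirm resistance first, then choose across colony type, adsorption and growth.

- On days 1 to 3, spot phage dilutions on all 48 and run overnight growth curves with and without phage (MOI 1 to 10), alongside the parent. Keep those with no plaques and little inhibition.
- Meanwhile, spot their supernatants on the parent, and set aside any producing plaques, which suggest carryover or lysogeny.
- On days 4 to 7, mix log phase cells with phage at MOI 0.01 for 10 minutes, pellet, and titre the supernatant against parent and cell-free controls.

Pick roughly four dry nonadsorbers (probably capsule loss), four mucoid nonadsorbers and four that still adsorb, filling gaps with different growth patterns. Favour separate original cultures to avoid siblings. Freeze stocks now, extract DNA by day 10, and give the parent one slot unless your stock is already sequenced.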